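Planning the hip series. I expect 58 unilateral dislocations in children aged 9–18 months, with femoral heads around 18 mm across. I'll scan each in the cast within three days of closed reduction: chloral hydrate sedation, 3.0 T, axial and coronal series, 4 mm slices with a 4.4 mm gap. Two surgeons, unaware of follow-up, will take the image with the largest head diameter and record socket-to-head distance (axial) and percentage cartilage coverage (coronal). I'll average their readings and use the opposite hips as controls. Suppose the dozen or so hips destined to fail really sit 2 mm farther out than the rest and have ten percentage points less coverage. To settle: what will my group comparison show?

My first concern is how coarsely I am sampling such a small joint. Taking the gap literally, slice centres are 8.4 mm apart, so the best slice can miss the centre of the head by up to 4.2 mm, and by about 2 mm on average. For a sphere of radius 9 mm, that reduces the apparent radius by about 1 mm at worst and 0.3 mm on average. The socket curves in the same direction, so the error in the distance between them should often be smaller still. Coverage is more sensitive because the roof varies from front to back, and I would roughly allow five percentage points of scatter. Averaging two surgeons won't remove this, since they will usually choose the same image.

Could that create or erase my difference? To do so systematically, slice position would have to distort the failing hips by about 2 mm or ten points relative to the others. The slice grid falls essentially at random with respect to outcome, and I select on the head itself, so the chosen image follows a displaced head. Smaller or flatter heads might introduce a little bias, but hardly that much.

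That leaves the question of whether the added noise swamps the signal. With 12 failures and 46 successes, the standard error of the difference is about a third of the within-group standard deviation. If total scatter, including real anatomical variation, is roughly 1.5 mm and ten points, the standard errors are about 0.5 mm and three points. My supposed differences are then around four and three standard errors.

I expect the comparison to show the failing hips about 2 mm farther out with about ten points less coverage, with rough 95% intervals of 1–3 mm and 3–17 points. Both differences will probably be significant, with coverage the less secure. The opposite hips should generally be the best seated, and individual values will overlap between the outcome groups.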